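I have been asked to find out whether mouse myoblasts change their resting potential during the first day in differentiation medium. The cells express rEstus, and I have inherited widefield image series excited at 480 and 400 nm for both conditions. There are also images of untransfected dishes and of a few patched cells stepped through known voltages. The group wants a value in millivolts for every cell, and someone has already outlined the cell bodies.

My first job is to replace those filled outlines with thin bands on the plasma membrane, drawn at 480 nm and reused unchanged at 400 nm. A myoblast could look hollow at 480 nm and still contain sensor that glows at 400 nm, probably in acidic organelles. That pool ignores surface voltage and lowers the ratio, which I would misread as depolarization. A tenth more F400 can mean roughly 10 mV.

Could the controls rescue the old outlines? The untransfected dishes have no sensor to reveal that pool, and whole-cell calibration would absorb only its average size. If differentiation alters trafficking, I could report a voltage change that never happened.

So I will drop the first second of each series while photoswitching settles, then trace bands as wide as the visible rim. On the 400 nm overlay, I will cut out stretches that touch internal spots or lack clear membrane labeling. Then I will calculate R = (mean F480 − background480)/(mean F400 − background400), taking care over the background in the weak 400 nm channel.

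The patched cells need the same bands, optics and buffered bath pH. I will fit them with R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)] and convert the others using V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], distrusting anything near a plateau.

Support for this choice of region is qualitative and comes from HEK293T cells, so I need to inspect both channels in myoblasts myself. Individual calibration curves should almost overlap. If widening a band inward lowers R, I will tighten it. Finally, I will ask for a dish treated with 1 µM gramicidin, which should gather near 0 mV, and search any very positive cells for internal 400 nm signal.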